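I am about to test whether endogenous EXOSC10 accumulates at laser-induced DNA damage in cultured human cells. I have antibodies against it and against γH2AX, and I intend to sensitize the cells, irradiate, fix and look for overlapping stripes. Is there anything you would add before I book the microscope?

EXOSC10 is so heavily concentrated in nucleoli that its damage stripes are hard to see, and your plan could miss them. Add 40 nM actinomycin D an hour ahead of irradiation to send it into the nucleoplasm, and keep the drug present at the microscope. Treat all compared groups alike. Stay at a dose selective for RNA polymerase I, since shutting down polymerase II weakens recruitment itself. First stain undamaged cells to verify the shift, and outside HeLa, find the lowest concentration that produces it.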